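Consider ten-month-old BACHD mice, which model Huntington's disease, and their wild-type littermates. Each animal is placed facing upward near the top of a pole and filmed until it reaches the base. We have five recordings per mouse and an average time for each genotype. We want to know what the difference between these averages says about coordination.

Suppose controlled descents average C seconds, slides average a shorter S, and a fraction p of trials are slides. Then the mean time is

T = (1 − p)C + pS = C − p(C − S).

Impairment that raises p can therefore lower T. So count slides, compare controlled descents separately, and test two-sided.

This mechanism is unproven, but rotarod-impaired mice can finish first, including BACHD at 2–12 months and young N171-82Q. Predict direction by model, age and task, and, because laboratories disagree, check it on your own pole.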